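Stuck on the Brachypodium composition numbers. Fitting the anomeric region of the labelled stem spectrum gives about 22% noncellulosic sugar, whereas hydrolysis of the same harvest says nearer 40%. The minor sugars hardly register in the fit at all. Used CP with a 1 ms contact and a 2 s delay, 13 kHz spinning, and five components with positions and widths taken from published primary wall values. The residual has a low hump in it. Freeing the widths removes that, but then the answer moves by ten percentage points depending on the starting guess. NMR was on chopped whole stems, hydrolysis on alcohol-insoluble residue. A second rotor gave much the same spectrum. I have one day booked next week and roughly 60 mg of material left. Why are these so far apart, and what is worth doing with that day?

The fit is the likeliest culprit. Stems are rich in secondary wall, where xylan bound to cellulose has its C1 near 105 ppm, directly under cellulose. Primary wall parameters will count much of it as cellulose, and your ten-point swing shows that the 1D cannot separate them. CP also underrepresents mobile sugars such as arabinose. The hump could be disordered xylan or syringyl lignin.

Check the hydrolysis beforehand, too. TFA alone barely releases crystalline cellulose, inflating the noncellulosic share of recovered sugar. Whole stems also contain soluble sugars that the residue lacks. I'd make destarched alcohol-insoluble residue from your remaining material, rehydrate enough for a rotor, and keep about 10 mg for replicate TFA and two-stage sulfuric acid hydrolyses. Express everything as a share of total sugar carbon.

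On the day, spend two hours on setup and carbon T1, then four on quantitative direct excitation with a delay of five times the longest T1, often 25 to 40 s. Add quick CP and 2 s direct spectra to see what CP misses. Give the rest to a refocused CP INADEQUATE, which separates xylan through C4 and C5, near 82 and 64 ppm when bound.

Use those shifts and widths to constrain a fit of the quantitative spectrum's whole carbohydrate region. If it still wanders, report composition from hydrolysis, which is better for minor sugars anyway.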